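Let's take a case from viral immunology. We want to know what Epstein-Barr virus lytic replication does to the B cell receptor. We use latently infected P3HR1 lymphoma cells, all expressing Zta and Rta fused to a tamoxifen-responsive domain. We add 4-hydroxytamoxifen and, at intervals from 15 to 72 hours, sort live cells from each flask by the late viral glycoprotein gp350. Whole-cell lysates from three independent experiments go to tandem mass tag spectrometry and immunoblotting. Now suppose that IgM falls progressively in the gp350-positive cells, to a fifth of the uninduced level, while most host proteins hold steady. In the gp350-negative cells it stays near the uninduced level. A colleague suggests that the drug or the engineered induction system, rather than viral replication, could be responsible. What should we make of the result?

The most informative comparison is between the two populations from the same flask. Both carry the Zta and Rta fusions, receive the same 4-hydroxytamoxifen for the same time and pass through the same sorter. A drug or construct effect would need to remove about 80% of IgM from one population and almost none from its neighbours. A membrane-permeant drug in a mixed suspension offers no such difference in exposure. Fusion activity may vary among cells, but its principal consequence is entry into the lytic cycle, so a separate fivefold effect on IgM confined to those same cells is a strained explanation.

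A second possibility is that lytic cells simply lose protein generally, or that viral proteins dilute the host signal. Dilution alone would require roughly four fifths of the lysate to be viral and would lower other host proteins equally. Most hold steady, and sorting live cells limits leakage from dying ones. Ratio compression in tandem mass tag measurements would tend to understate the fall, while whole-cell lysates exclude mere internalisation of the receptor.

The rates bear on mechanism. A fivefold fall takes about 2.3 half-lives, so reaching it in 48 to 72 hours would require a half-life of roughly 20 to 30 hours if synthesis stopped entirely, or faster removal if synthesis continued. Viral host shutoff and accelerated degradation could each contribute, but either would be a consequence of the lytic cycle.

The result supports the conclusion that EBV lytic replication depletes the IgM B cell receptor in these cells, markedly and selectively relative to most host proteins. The gp350-negative cells already provide the control that answers the colleague's objection. Which viral product is responsible, and how it acts, are the next questions.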